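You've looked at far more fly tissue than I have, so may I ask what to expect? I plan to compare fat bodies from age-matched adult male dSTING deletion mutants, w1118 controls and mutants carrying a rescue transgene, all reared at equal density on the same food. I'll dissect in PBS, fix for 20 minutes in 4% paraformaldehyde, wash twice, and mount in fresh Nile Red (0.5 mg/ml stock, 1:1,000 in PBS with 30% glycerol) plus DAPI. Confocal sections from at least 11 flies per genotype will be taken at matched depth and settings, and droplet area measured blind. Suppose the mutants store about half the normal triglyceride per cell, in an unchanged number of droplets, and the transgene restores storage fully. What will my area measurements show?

I'll follow the triglyceride from the cell to the image. Half as much lipid in the same number of droplets gives each half the volume. If they shrink proportionally, diameter falls to about 79% of normal and cross-sectional area to about 63%.

Paraformaldehyde fixes the surrounding protein rather than the triglyceride, so could lipid escape? Your PBS washes and glycerol mount contain no detergent, and the stock solvent is diluted to 0.1%, so extraction should be negligible. Torn cells may shed droplets and a pressing coverslip may flatten them, but intact, uncompressed regions should preserve the difference.

Nile Red then partitions into droplets, with some entering membranes and some remaining in the mount, where it barely fluoresces. Could uneven staining or membrane signal mislead you? To mimic or erase this effect, outlines would need to shift by about a fifth of their diameter in one genotype. That is unlikely for bright droplets several micrometres across at matched depth and settings, particularly using yellow-gold emission, which favours neutral lipid. Moderate brightness differences hardly move such edges.

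Finally, the optical section leaves out droplets above and below it. Smaller droplets are intersected less often, so a thin section will contain about 79% as many profiles even though the true number is unchanged. Multiplying 0.79 by 0.63 returns the original half.

I expect visibly smaller droplets in your mutants, with mean area per droplet roughly 60 to 65% of w1118, and rescued flies back at control values. If you instead measure the fraction of tissue area occupied by droplets, expect about 50% of control in thin sections, provided cell size is unchanged, and somewhat more if the sections are thick or the cells also shrink. A drop of about 37% in individual droplet area is just what halved storage predicts.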